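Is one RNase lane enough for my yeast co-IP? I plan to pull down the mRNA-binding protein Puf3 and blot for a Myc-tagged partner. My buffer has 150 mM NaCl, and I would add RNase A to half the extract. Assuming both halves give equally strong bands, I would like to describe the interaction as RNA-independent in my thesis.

That digest can miss a contribution from RNA. With overexpressed CERKL in human cells, several partners resist RNase in ordinary buffer yet drop when digested in high salt, which alone leaves them bound. Your yeast complex may or may not do likewise.

First adjust paired samples to 150, 450 and 600 mM NaCl. Add RNase A (100 µg/mL) or buffer, incubate equally, immunoprecipitate, and compare partner/Puf3 ratios. Report loss confined to high-salt digests as RNA-dependent at high salt. If salt itself removes the partner, try somewhere in between. Run all three pairs before writing that sentence.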